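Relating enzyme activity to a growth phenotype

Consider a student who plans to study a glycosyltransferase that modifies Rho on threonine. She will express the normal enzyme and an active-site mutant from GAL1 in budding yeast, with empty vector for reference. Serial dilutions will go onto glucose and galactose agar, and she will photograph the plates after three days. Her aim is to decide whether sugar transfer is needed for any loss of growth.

She should compare enzyme and mutant on both sugars, matching culture densities to ensure equal loading. Some tyrosine-modifying glycosyltransferases inhibit yeast even on glucose, where their catalytic mutants grow, whereas galactose stops both forms. Scoring galactose alone then makes catalysis seem irrelevant. Whether threonine-modifying enzymes share this behavior is unknown, so her glucose plate deserves a proper reading. Equal inhibition on galactose leaves her question open. If, on either sugar, the vector and a comparably expressed mutant grow while wild type is inhibited, she should attribute that inhibition to catalysis.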